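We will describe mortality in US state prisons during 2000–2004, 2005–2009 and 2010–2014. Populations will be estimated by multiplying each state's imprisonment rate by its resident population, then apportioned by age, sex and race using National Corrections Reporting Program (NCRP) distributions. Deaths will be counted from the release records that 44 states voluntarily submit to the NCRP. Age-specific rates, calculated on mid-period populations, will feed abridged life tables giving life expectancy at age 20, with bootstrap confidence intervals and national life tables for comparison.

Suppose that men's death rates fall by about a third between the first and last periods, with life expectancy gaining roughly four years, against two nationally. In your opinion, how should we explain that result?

My first thought is better prison health care, but I want to follow how a death gets into this calculation. It counts only if a state submits release records that year and codes the exit as a death. The population, meanwhile, comes from imprisonment rates and exists whether or not any deaths were reported. A missing year, or deaths coded as other or unknown releases, therefore looks like survival.

How much would that take? Two years of national gain corresponds to roughly a 15% fall in death rates, so reaching a third needs only about another fifth of deaths to disappear. A few large states changing their reporting could do that. Constant undercounting would largely cancel from the proportional trend, and improving coverage would hide a decline, so I need to know the direction. Having 44 contributors does not establish consistent reporting across fifteen years, and the bootstrap cannot detect this bias.

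Next I look at the apportioning. Prison populations aged considerably, and life expectancy is sensitive to the sparse oldest groups. Age distributions drawn from changing states, or from admissions instead of people in custody, could shift those rates substantially.

Release itself also does something besides ending a sentence: it removes sick people before they die. Medical release would have to expand greatly to explain the whole excess, so I rank it lower.

I would expect some real improvement, from national trends and HIV treatment, but I would not attribute the extra two years to prisons. My leading concern is mismatch between deaths and populations, and only an audit can settle its contribution. I would compare each state-year with the Bureau of Justice Statistics' Deaths in Custody counts, then recalculate for consistently reporting states using matched custody populations by age. Only an advantage that survives this needs a health explanation.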